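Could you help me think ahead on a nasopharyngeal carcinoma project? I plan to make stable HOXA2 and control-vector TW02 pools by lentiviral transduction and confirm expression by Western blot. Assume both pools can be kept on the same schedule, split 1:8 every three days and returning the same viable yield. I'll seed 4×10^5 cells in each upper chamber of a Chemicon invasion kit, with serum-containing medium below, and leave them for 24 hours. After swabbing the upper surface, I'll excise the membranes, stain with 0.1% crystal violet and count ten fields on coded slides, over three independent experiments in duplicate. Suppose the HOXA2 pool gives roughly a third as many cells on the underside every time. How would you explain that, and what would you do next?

Let's start with what we count: stained cells attached beneath the membrane at 24 hours. To get there, a cell must survive seeding, attach, cross the matrix, squeeze through a pore and stay on. It may also divide along the way.

So suppose HOXA2 did nothing to movement. Could slower growth alone leave us a third as many cells? A 1:8 split every three days means about one doubling a day. Even if HOXA2 cells stopped dividing completely while controls carried on, we would get only about a twofold gap. And our pools return the same viable yield on the same schedule, so their net growth is closely matched. Conditions in the insert differ from those in the flask, but we would need a large, HOXA2-specific die-off there to produce a threefold gap. Without an effect on getting across, we should see roughly equal counts.

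What else could lower the count? HOXA2 cells might attach less well or simply crawl more slowly, with their ability to penetrate matrix intact. That is quite plausible, and either could contribute much of the difference. It would change our account of the mechanism, though fewer cells would still be crossing.

We should therefore read the result as HOXA2 overexpression suppressing invasion by TW02 cells in this assay, by roughly two-thirds, with proliferation an unlikely explanation. Next, we run uncoated inserts alongside coated ones, with a short matrix attachment assay. If uncoated migration and attachment are preserved, we pursue matrix degradation, starting with MMP-2 and MMP-9 by gelatin zymography and qPCR, then test whether restoring any reduced protease rescues invasion. If migration falls just as much, we pursue motility and adhesion instead. Repeating the result in a second nasopharyngeal carcinoma line would show whether it extends beyond TW02.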